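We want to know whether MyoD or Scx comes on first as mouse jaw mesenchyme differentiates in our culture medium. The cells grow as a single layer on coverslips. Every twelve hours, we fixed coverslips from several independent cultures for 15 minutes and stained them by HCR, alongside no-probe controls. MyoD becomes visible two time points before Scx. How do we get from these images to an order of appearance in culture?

Ordinarily, the first positive sample dates each gene, which can mislead in whole embryonic faces. Visible signal is transcript abundance multiplied by detection efficiency. If intact, fixed tissue lowers that efficiency, the weaker gene clears background late, creating a false sequence. Such specimens therefore need fresh-frozen sections.

Your cells, however, form a briefly fixed monolayer, already as exposed as a section. Proceed as usual: take each gene's earliest time point above no-probe controls across cultures, and report that MyoD becomes detectable about a day before Scx.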